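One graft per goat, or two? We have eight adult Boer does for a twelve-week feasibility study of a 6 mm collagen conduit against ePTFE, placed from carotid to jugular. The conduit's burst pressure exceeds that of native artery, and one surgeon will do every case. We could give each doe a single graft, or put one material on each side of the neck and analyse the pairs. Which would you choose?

Best answer: Most people would ask whether collagen will burst at arterial pressure, but your strength figure answers that.

I would look at what pairing uses up. It puts an intervention on both of the main routes out of one organ. Losing one such route is often tolerable because its partner takes the load. When both are injured together, everything rests on minor channels, and pressure rises upstream if those can't cope.

Your two routes are the jugulars, and upstream is the brain. Engineered grafts and ePTFE both provoke narrowing near the venous anastomosis, so the control side offers no relief. Within about four weeks, a goat grafted on both sides can develop brain edema severe enough to require euthanasia. You would lose the doe and both twelve-week observations, and the survivors would make patency look too good. Experience differs between labs, so check for this in your own animals.

Choose the single graft and leave the opposite jugular untouched. Randomize four does to each material, two on the left and two on the right. That is enough for feasibility, though a patency comparison would need more. The spare vein should protect the brain, but this is a reasoned precaution, and the grafted vein can still narrow.

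Scan both outflow veins weekly along with the graft. If both are narrowing, get prompt veterinary review and scan more often, even when the doe is bright and graft flow is good. Treat head swelling, dullness, head pressing, ataxia, blindness or seizures as an emergency.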